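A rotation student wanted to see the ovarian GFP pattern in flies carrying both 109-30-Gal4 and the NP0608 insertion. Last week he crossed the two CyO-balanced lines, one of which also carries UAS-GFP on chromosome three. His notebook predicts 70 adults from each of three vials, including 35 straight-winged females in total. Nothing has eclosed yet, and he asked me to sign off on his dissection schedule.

The forecast of 35 females counts flies that will almost certainly never appear, and he could easily blame their absence on poor food or a mislabeled stock. NP0608 is a lethal allele of *sickie* (*sick*). The 109-30-Gal4 element sits in that same gene and fails to complement it. Both parents therefore contribute a *sick* mutant chromosome, and the straight-winged share drops from one third to about zero. Repeating the cross on a larger scale would not rescue the schedule.

He should still score the existing vials, because the lethality was described without numbers and occasional survivors are possible. With full viability, the chance that all n adults are curly is (2/3)^n, which is already below one in a thousand at 20 flies.

To get his images, he should cross each Gal4 insertion separately to UAS-GFP now, collect straight-winged daughters, and compare their germaria at identical microscope settings. Each female will then have one intact copy of *sick*. Before pairing insertions again, he should check which gene each occupies.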